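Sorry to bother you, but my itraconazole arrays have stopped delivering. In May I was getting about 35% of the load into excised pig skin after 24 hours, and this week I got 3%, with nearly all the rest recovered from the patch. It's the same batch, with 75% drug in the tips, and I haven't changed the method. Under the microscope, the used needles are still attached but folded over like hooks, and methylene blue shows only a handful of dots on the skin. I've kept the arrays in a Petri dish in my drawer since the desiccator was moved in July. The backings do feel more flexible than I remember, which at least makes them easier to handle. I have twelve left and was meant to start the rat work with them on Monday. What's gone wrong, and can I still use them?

Your arrays have almost certainly absorbed moisture in the drawer, and I wouldn't use them for Monday's rats. Water softens the polymer, which explains the flexible backings and why the needles fold instead of piercing. With so few punctures, the drug stays in the patch. It's easily prevented, and you were right to ask before dosing.

Drying may restore their strength, but it won't reverse any itraconazole particle growth or crystallisation, so hard needles alone would not prove they are sound. Here is what I would do:

- Cast a fresh batch now and ask the animal unit to move the start by a week or so. Twelve arrays leave few for dosing once you have tested them anyway.
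- Weigh the old arrays and dry them over fresh desiccant at room temperature, under vacuum if available, until their weight is steady. Allow two or three days and avoid heat. Weight loss with returning stiffness would confirm the cause.
- Inspect the tips, then test two on pig skin with methylene blue. Look for at least 90% of the needles leaving dots, with no hooks.
- If they pass, run three through your 24-hour delivery test, aiming for about 35% again. Use another for drug content and, if it is a nanocrystal formulation, redispersed particle size.

If everything matches May, the remaining six could serve for a small pilot, though I would still use fresh arrays for the main study. If insertion recovers but delivery stays low, the drug has probably changed physically, so keep them for application practice. Put the new batch through the same checks, and if that also bends when dry, look at your drying step and consider a little more polymer in the tips.

From now on, seal arrays individually in foil pouches with desiccant, or use an airtight box with silica gel and a humidity card. Take each out just before application, since animal rooms are often humid.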